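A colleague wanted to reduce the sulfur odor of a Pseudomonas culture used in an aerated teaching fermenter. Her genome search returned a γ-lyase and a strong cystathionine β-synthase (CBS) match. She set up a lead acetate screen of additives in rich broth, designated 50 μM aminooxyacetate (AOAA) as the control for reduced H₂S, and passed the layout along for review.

Most people would pick that CBS inhibitor first, but it could darken her strips. Bacterial CBS matches are often CysK, a cysteine synthase that consumes sulfide. Blocking it while the lyase keeps producing would release more H₂S, even in rich broth. She should check the annotated reaction and, if it is cysteine synthesis, expect an increase. This expectation rests on one other species and an inferred target, so she should compare untreated, AOAA-treated and cysK-deleted cultures, using unsaturated strips normalized to density. Increases with both inhibition and deletion would indicate a sink.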